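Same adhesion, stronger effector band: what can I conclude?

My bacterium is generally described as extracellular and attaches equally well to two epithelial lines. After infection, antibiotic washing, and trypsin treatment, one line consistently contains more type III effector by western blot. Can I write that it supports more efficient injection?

Your control measures attachment, but trypsin spares everything inside the cell, including swallowed bacteria and whatever they secrete. Even "extracellular" species can enter one line several times more often than another, which could produce your whole difference. Cell-associated CFU would hide this by adding inside and outside together.

Infect slides exactly as for the western, adding a time before cells round. Apply antibacterial antibody to intact cells, then fix, permeabilize, and stain again in another color. Bacteria with only the later color are internal. Costain actin and effector, looking for effector around those bacteria. Tally each population per cell, covering about 150 cells per condition across independent runs.

Now compare fold differences between lines. If the band follows internal counts, write "more cell-associated effector accompanying more internalization." If uptake is similar or negligible, injection is defensible. Recount for each strain or treatment, see whether matching uptake matches the bands, and check whether host substrate modification agrees.

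This remains correlative. It cannot show how much effector stays within bacteria or exclude extra surface injection.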